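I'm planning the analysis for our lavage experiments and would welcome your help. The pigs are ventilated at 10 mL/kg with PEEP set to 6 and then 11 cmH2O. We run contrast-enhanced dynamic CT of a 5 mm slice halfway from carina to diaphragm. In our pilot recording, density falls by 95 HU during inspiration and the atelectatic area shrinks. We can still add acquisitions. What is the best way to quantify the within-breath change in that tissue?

Treat your 95 HU fall as probably conservative, and measure the local density gradient and tissue displacement to estimate what is missing. Basal collapse makes it natural to suppose that inspiration pulls airier lung into view and inflates the fall. Yet the lung travels only a few millimetres, and over that distance it gets denser towards the hila in pigs, at approximately 3 HU/mm. Your plane receives denser tissue just as the lung is inflating.

I would proceed as follows.

1. Capture your slice and both its neighbours simultaneously with the ventilator running. A breath hold permits further recruitment and could change the gradient.
2. Remove large vessels and bronchi using one rule throughout, as even small remnants shift the mean.
3. Fit a line to inspiratory mean density against position. Call its slope g, with positive meaning denser cranially. Its sign decides which way you correct.
4. Add expiratory and inspiratory volume scans at both PEEP settings. Deformably register expiration to inspiration, inspect the match, and extract the slice's mean caudal shift, d, for each setting. Look at ventral, middle and dorsal bands too, expecting most movement in the middle.
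5. Calculate tissue change = observed change − g × d, using inspiration minus expiration. If g were 3 HU/mm and d were 5 mm, your −95 HU would become −110 HU.
6. Within the volume scans, compare the change in tracked tissue with that in the fixed plane. They should differ by about g × d.

That last check matters because the correction is not directly validated and experience differs among labs. Measure g afresh if you change level, posture or injury model.

Describe the shrinking atelectasis as a fixed-plane finding that is also likely to be understated. Avoid adjusting your slice to match whole-lung breath-hold values, since that gap can also reflect regional differences and the hold itself.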